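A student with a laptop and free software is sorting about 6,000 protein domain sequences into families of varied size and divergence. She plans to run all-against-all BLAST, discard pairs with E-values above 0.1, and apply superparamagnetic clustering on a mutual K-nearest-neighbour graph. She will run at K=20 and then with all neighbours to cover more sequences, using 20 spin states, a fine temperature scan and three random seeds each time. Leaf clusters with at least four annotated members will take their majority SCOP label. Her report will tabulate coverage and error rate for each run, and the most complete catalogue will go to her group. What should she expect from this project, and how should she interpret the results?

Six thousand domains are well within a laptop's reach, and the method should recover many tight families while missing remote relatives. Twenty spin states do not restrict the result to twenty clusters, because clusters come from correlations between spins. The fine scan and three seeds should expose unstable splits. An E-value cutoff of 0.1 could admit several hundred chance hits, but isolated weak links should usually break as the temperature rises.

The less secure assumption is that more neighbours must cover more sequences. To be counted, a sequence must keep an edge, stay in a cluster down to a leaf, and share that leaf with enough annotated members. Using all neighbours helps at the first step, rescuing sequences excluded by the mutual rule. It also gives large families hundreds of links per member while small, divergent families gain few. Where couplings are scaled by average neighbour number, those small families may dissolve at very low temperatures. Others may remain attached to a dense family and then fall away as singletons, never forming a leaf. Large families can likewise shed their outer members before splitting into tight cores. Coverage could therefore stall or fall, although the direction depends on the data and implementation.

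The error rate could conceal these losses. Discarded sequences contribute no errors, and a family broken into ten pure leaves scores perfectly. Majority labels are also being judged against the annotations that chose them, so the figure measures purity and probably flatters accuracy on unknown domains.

Since raising K rebuilds the graph for everyone, she should ask what becomes of the sequences that were already placed correctly. They gain links too, some of which may cross family boundaries, so they could be mislabelled as well as shed. A fuller catalogue with more errors might therefore contain excellent additions and a damaged core. It might equally contain an intact core and poor additions. Her planned table would look the same in both cases, although they call for different remedies.

The distinction costs no further clustering. She should run both settings, follow each sequence from one to the other, and report errors separately for those present in both catalogues, those newly included and those that dropped out. Comparing seeds at the same K will show how much switching is just noise. Only then should she attribute any extra errors. If established assignments have suffered, she should keep the K=20 leaves fixed and use larger K solely to place the remaining sequences, stopping when those additions become too inaccurate.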